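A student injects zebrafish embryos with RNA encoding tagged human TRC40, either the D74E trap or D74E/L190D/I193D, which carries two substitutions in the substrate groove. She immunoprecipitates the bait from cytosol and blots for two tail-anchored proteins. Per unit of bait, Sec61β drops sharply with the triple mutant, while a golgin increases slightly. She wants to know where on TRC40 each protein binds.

Does the golgin's persistence prove binding outside the groove?

No. Aspartates can change the groove's selectivity without abolishing binding.

What would predict that persistence?

A central transmembrane histidine would, although the evidence covers only a few human golgins. Backup pathways would not, since Sec61β has them and is lost.

What should she do next?

She should test D74E/L190K/I193K, comparing golgin per bait with D74E. Loss suggests charge-sensitive groove binding, while retention with both charges suggests another mode. Mutating any central histidine would test its role.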